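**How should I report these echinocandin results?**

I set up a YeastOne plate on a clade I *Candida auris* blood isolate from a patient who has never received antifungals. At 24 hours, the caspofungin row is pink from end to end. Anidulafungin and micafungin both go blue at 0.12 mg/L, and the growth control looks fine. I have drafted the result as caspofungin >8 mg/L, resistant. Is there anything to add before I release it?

**Best answer:** Normally you take the first purple or blue well, but that can make wild-type *C. auris* look resistant, since caspofungin-inhibited cells may still turn the dye pink. Put the plate over a magnifying mirror and, whatever the color, take the lowest caspofungin concentration showing roughly half the control's growth or less. Keep ">8" only if there is none. Leave anidulafungin and micafungin on color, and suspect an *FKS1* mutation if either tops 0.25 mg/L. Yours both favor wild type. This off-label approach has limited evidence, so verify it against reference microdilution.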